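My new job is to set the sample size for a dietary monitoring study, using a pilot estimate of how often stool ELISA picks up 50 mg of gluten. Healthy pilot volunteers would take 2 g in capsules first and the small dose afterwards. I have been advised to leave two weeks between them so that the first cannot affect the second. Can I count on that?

No, two weeks is a sensible first try, but a sufficient gap has not been established. It does put the second dose beyond the provisional window for 2 g, which is half a day to eight days. That matters because peptides occasionally return at about a week, after days of negative stools, looking just like a new 50 mg dose. Crediting those to the small dose would inflate detection and leave my main study too small.

I will keep the fortnight, supply gluten-free meals and date positives from both doses. If anyone is dosed early and has positives only where the windows overlap, I will enter "indeterminate, possible carryover" and calculate the rate both ways.

Some volunteers will skip the 50 mg and submit every stool through day 17, with positives confirmed on a fresh aliquot. I want as many as we can afford, since a handful could miss a rebound. If they are positive in the second window, I will review their diet and try a longer gap. Otherwise I will size the study on the lower rate.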